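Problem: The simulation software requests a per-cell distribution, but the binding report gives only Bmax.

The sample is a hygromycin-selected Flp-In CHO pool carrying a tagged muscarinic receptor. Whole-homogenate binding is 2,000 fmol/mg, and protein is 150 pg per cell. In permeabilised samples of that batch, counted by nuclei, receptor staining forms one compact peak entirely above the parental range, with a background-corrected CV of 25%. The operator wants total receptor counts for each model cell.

Assessment: Converting Bmax needs extra care when an uncloned pool has never been examined cell by cell, or when staining reveals negatives or a wide spread. A shared integration site and drug resistance cannot exclude those possibilities. This batch, however, has a measured, compact, fully positive peak. Counting nuclei would have exposed unstained cells, and permeabilisation matches the total receptor measured in homogenate. The ordinary single narrow distribution is appropriate.

Solution:

1. Obtain receptors per cell by multiplying 0.602 by Bmax in fmol/mg and by protein in picograms per cell. The result is 0.602 × 2,000 × 150 = 180,600.

2. Select one lognormal population. If the software offers a field for nonexpressing cells, leave it at zero. The bulk mean applies directly to the expressing cells.

3. Take the width from the images. With c = 0.25, σ² = ln(1 + c²) = 0.0606, giving σ = 0.246.

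4. Calculate the location as μ = ln(180,600) − σ²/2 = 12.074. Check whether the program expects these natural-log parameters or an arithmetic mean and standard deviation. In the latter case, enter 180,600 and 45,150.

5. Generate the cells and inspect the output. The average should be near 180,600 and the CV near 25%, with about 95% of values between 108,000 and 284,000.

6. Rescale the measured intensities to the same average and overlay the two histograms, including their high ends. If the lognormal fits imperfectly, sampling directly from the rescaled intensities is equally valid.

Outcome: Use the generated counts in the model. Broad mixture scenarios, sorting and recloning are unnecessary for this batch, because the images already establish its shape. File the staining histogram with the binding report so that later users can see where the width came from.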